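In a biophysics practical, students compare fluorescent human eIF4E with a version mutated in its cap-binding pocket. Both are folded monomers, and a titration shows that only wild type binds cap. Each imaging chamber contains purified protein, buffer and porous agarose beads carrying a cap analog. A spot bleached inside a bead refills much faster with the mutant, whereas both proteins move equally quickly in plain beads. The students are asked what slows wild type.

**1. When can a faster mutant mislead?**

It misleads when the substitution also breaks contact with a slow cellular partner, as can happen between nuclear complexes and RNA polymerase II. Normal folding or assembly does not exclude this.

**2. Could that happen in these chambers?**

It could not, because they contain purified protein and no cellular partners. The titration also establishes that this particular mutant has lost cap binding.

**3. What should the students conclude?**

They should compare the normalized recovery curves as usual and conclude that binding to immobilized cap slows wild type.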